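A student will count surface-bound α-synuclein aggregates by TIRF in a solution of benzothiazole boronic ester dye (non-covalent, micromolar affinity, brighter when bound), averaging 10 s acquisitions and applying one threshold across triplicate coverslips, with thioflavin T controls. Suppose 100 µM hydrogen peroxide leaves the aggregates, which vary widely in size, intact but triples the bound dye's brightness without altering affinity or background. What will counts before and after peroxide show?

Let's sit on one aggregate stuck to the coverslip. Dye molecules arrive, light up and leave, and we are counted only if their averaged emission clears the threshold. A large aggregate holds many dyes and clears it easily, while a small one may be present but missed.

Once the laser comes on, could our dyes bleach and make us vanish during the 10 s? For that to matter, bleaching would have to outrun replacement. Micromolar affinity suggests residence times of roughly milliseconds to a second, and TIRF illuminates only a thin layer beneath a large reservoir of fresh dye. We should therefore exchange labels many times per acquisition and hold a fairly steady brightness at ordinary powers. Bleaching is unlikely to erase a threefold gain, and comparing early and late frames would reveal any fading.

Now the peroxide arrives. We remain intact, carry the same number of dyes and sit against the same background, but shine three times as brightly. If we were already above threshold, we still count once. If our signal above background was between a third of the required level and that level, we now appear. Any dimmer, and we stay hidden.

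With widely varying sizes, we should have aggregates in that newly visible range, so counts will rise after peroxide and existing spots will brighten, while thioflavin T counts should stay about the same. The rise need not be threefold, because it depends on the size distribution. It reflects better detection of small aggregates that were there all along.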